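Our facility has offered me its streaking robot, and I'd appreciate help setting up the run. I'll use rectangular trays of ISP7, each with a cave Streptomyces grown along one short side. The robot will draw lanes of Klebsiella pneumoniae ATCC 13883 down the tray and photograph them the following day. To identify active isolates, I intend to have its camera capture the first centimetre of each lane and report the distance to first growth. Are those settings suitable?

Widen the camera's view to include the entire lane. On ISP7, your strain grows near certain cave Streptomyces yet thins out or disappears farther from them, so stopping at first growth will report active isolates as negative.

Include an ISP7 tray with an inactive isolate, and supply all lanes from one 0.5 McFarland suspension. Compare test and control images at matching distances, exporting the start and end of every stretch of reduced or absent growth. Set the run to flag those isolates as active, including any whose distance to first growth is zero.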